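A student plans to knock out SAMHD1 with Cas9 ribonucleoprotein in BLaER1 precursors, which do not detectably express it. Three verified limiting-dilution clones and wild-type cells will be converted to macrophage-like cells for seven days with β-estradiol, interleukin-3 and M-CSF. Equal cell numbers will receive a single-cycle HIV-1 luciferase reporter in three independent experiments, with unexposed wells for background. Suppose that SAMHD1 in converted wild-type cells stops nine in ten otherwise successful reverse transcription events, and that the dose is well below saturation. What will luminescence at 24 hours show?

I start with when SAMHD1 matters. The precursors do not detectably express it, so losing it should cost them little during editing and cloning. It appears on conversion, when the cells stop dividing and it depletes the nucleotides needed for reverse transcription. If wild-type cells let one event in ten through, removing that block should give ten times as many, and a dose well below saturation leaves room to see the increase.

My first worry is that the clones might convert differently from the parental population. A poorly converted clone could keep cycling and be more permissive for reasons unrelated to the knockout. But conversion is driven by an inducible C/EBPα construct already in the line and is normally efficient by seven days. To fake a tenfold effect, all three clones would need a large shift in the same direction, which seems unlikely when the gene was silent during their selection. Residual unconverted cells in the wild-type wells could shrink the contrast, since they lack SAMHD1, but the stated nine-in-ten block would only be badly diluted if they contributed a sizeable share of the signal. Checking CD11b or CD14 gain and CD19 loss would cover both possibilities.

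I also wonder whether 24 hours is too early, since luciferase requires reverse transcription, integration and expression, which are slow in macrophage-like cells. That could lower the absolute counts and somewhat exaggerate the ratio if wild-type survivors finish later. Still, luciferase is sensitive, the unexposed wells establish the background, and this would not reverse the direction.

I expect all three converted knockout clones to give roughly ten times the background-subtracted luminescence of converted wild-type cells, with some spread among clones. That increase would reasonably be read as relief of SAMHD1 restriction.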